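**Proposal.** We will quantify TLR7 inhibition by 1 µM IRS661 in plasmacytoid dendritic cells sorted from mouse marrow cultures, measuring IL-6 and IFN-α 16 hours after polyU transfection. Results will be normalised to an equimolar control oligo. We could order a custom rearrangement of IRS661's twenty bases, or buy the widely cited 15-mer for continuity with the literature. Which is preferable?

**Review.** Either way, your denominator comes from treated cells, with nothing to show that they respond normally. Any change caused by the reference treatment will be attributed to the test treatment. Fungal geneticists meet this when a strain with a repressible gene is defective before repression, so that without the wild type they underestimate what the gene does.

Your control wells resemble that unrepressed strain, and vehicle is the missing wild type. With the 15-mer, however, the error runs towards overestimation. At 1 µM it can elicit both cytokines without agonist and augment polyU-driven IL-6, while seeming inert on agonist-driven IFN-α. The evidence is narrow, but it concerns your cell type and dose.

Choose the rearrangement. Keep the full phosphorothioate backbone, remove the 5′ inhibitory motif, and avoid CpGs and guanine runs. It still needs validating, so add vehicle and run every treatment with medium, transfection reagent alone and complexed polyU. Commit to using it only if it shows neither stimulation nor inhibition on either cytokine.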